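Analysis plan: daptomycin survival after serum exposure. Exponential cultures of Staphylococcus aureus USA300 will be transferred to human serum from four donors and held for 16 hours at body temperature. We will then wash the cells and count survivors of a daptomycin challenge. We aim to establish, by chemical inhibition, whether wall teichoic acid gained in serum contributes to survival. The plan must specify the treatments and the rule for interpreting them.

Each donor's serum will be divided into an untreated culture, one with tarocin A1 at 64 µg/ml and one with tunicamycin at 128 µg/ml. The drugs will be present throughout. Both inhibit TarO and completely prevent the roughly twofold rise in wall teichoic acid (WTA). We will not rely on targocil, because at 128 µg/ml it leaves D-alanylated WTA above the broth level, so continued survival with it could wrongly exclude the rise.

Polymer measurements will be analysed before survival. Extracts from equal cell numbers of the inoculum and every serum culture will be run on a 20% native polyacrylamide gel, stained with 1 mg/ml alcian blue, and separately assayed enzymatically for D-alanine.

For each donor whose serum raises WTA, we will calculate (treated − inoculum)/(untreated − inoculum). A treatment qualifies if this is near zero and viable counts before the challenge have not fallen.

Conclusions will concern the added WTA only, since the original polymer remains. Reduced survival with both qualifying treatments will support a contribution, and unchanged survival will count against one. Any treatment that fails to qualify will be replaced before we interpret survival.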